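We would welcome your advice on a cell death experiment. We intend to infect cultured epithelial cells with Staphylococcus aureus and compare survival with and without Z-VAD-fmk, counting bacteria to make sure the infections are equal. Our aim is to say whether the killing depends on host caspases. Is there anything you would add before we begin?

I would try one more comparison: infect normal and caspase-deficient cells without the drug, and ask whether the deficient cells survive better. You need independent evidence that caspases are necessary, which goes beyond showing that they are switched on.

The reason is that Z-VAD-fmk also inhibits purified staphopain A, a protease with which S. aureus hastens epithelial death. Better survival with the drug could thus reflect a target in either organism, and equal bacterial counts cannot tell you which. Write up any drug protection as "Z-VAD-fmk-sensitive death", and reserve "caspase-dependent" for a positive result from the independent test.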